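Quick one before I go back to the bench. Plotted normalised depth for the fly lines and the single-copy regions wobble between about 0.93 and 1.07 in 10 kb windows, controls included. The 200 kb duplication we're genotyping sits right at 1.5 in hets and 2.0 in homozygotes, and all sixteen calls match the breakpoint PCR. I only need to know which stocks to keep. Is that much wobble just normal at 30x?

Yes, that's normal at 30x. Read sampling alone gives a standard deviation of roughly 2 to 3% in 10 kb windows with typical short reads, and GC and mappability add a little, so 0.93 to 1.07 is about what you'd expect.

Your duplication spans twenty windows, the genotypes are 0.5 apart, and all sixteen calls agree with the breakpoint PCR, so go ahead and choose your stocks. If you keep any heterozygous ones, the duplication will still segregate, so maintain them over a balancer or regenotype them periodically.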